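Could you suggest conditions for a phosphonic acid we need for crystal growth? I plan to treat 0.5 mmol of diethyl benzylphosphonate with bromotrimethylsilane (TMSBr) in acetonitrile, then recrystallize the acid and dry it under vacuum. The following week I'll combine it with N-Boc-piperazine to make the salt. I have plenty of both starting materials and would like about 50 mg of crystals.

Use plain TMSBr. Unwanted N-alkylation is to be expected when this reagent strips the ethyl esters and the Boc group from an N-Boc piperidinyl phosphonate in the same pot. Your amine, however, arrives only after the acid has been recrystallized and dried. During cleavage, the substrate has no amine or other group at risk, so the ordinary procedure is right.

Dissolve the ester in a few milliliters of dry acetonitrile under nitrogen and cool it to 0 °C. Add 2.5 mmol of TMSBr, about 0.33 mL, dropwise. Let the solution warm to room temperature and stir it overnight, or until both esters have been cleaved.

Evaporate the volatiles, then stir the residue in aqueous methanol to turn the silyl esters into the free acid. Concentrate again, recrystallize and dry to constant weight.

When you come to make the salt, dissolve the acid in a little warm ethanol, add one equivalent of N-Boc-piperazine and set the solution aside to crystallize.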